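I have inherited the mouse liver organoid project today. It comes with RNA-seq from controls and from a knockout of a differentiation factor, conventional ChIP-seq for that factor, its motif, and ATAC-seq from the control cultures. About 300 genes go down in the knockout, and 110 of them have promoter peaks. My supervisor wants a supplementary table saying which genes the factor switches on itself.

My first impulse is to mark the other 190 indirect, but that assumes ChIP sees every occupied site. For some mammalian factors, the sites it fails to see lie mainly in closed chromatin. Whether those sites regulate anything is largely untested, and my factor may behave differently. If I can find independently mapped sites, I will compare ATAC signal and start-site distance between the ones our ChIP catches and the ones it loses.

So I need three categories, based on a motif search of every promoter that extends slightly into the transcript. A peak on a motif earns "likely direct." A motif alone earns "possibly direct, binding unconfirmed," with proximal matches in differentiation genes listed first. Only genes with neither get "likely indirect."

A good public ChIP dataset could promote many of the middle group, but genes blank in both will stay where they are. For the important ones, I will propose editing the motif or, provided it has neighboring pyrimidines, UV footprinting against naked DNA. That reads occupancy without fixation or antibodies, though a genome this large will need targeted capture.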